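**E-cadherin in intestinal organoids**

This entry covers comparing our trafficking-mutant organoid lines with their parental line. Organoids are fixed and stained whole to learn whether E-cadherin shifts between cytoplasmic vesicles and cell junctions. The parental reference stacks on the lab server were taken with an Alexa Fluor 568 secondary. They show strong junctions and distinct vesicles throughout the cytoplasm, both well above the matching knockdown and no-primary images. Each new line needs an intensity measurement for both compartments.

The deciding detail is that the parental vesicles are already visible with a conjugated secondary. Such secondaries can hide a phenotype when the transit pool is undetectable even in normal cells, leaving no signal for a mutant to lose. Biotin-peroxidase-tyramide amplification is the remedy in that case. Here both pools are detected, so use the standard stain.

1. Fix and stain parental and mutant organoids together, because batch differences can mimic a phenotype.
2. Use the Alexa Fluor 568 secondary at the reference dilution. Its signal is sharp and roughly linear, whereas tyramide would blur vesicles and distort intensity comparisons.
3. Include knockdown and no-primary samples, so that each run has its own measure of background.
4. Confirm that parental vesicles still stand out, since detecting a decrease depends on having that signal.
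5. Image whole cells at matched depths and identical settings, keeping junctions below saturation so that bright values remain comparable.
6. Subtract background and score vesicles and junctions separately, because strong junctions can mask a cytoplasmic change in a whole-cell average.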